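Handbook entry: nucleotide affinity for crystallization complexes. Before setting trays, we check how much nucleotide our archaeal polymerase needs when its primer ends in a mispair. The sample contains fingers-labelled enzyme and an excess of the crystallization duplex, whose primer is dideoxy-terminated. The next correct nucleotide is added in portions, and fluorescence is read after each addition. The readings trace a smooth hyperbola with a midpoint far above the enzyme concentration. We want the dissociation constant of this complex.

Fit the hyperbola and take its midpoint as the net Kd.

Midpoints need more scrutiny when they come from incorporation rates. In slow mismatch extension, rates can keep increasing after the active site is full, possibly because a second nucleotide accelerates chemistry. This primer has no 3′-OH, however, so there is no chemistry to accelerate. The signal already reports equilibrium binding to the very complex we care about, and the ordinary analysis applies.

1. Confirm that each reading settled before the next addition. The binding equation describes equilibrium, and a drifting signal would bias it.

2. Subtract the buffer background, then multiply each reading by the current volume divided by the starting volume. Otherwise, dilution of the enzyme will look like a response to nucleotide.

3. Correct for inner-filter absorption if the additions absorb at the excitation or emission wavelength. Lost light can imitate quenching.

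4. Check that the points run from well below the midpoint to well above it. Both ends are needed to fix the amplitude, on which the fitted constant depends.

5. Fit F = F0 + ΔF[N]/(Kd + [N]), where F0 is the starting fluorescence, ΔF is the full change and [N] is nucleotide concentration. Total nucleotide can stand in for free nucleotide because the enzyme is too dilute to deplete it.

6. Inspect the residuals and calculate a confidence interval, as for any binding curve. Random scatter supports the fit, and the interval shows how many digits to keep.

7. Record the result as the net Kd, together with the primer, buffer and temperature. The word "net" tells the reader that it includes both initial binding and enzyme closure.

8. Choose the concentration for the trays. Free nucleotide at twenty times Kd gives about 95% occupancy under the assay conditions. Add enough extra to cover what the concentrated protein will bind.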